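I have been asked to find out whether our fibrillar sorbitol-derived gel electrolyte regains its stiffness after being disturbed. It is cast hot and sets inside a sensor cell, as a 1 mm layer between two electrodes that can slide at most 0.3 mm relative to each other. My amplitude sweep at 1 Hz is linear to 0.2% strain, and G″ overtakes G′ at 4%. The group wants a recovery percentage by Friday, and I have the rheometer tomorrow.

A quick figure taken at 100% strain would overstate healing if this gel were going to be spread into a film. Fibrillar gels can flow at that strain and heal almost fully, yet barely recover from several hundred percent, because G″ exceeding G′ does not mean that the network is destroyed. For such a use, I would test up to about 700%.

What will this layer experience, though? It sets in place, and 0.3 mm of travel across 1 mm gives at most 30% strain. The ordinary test at 100% already covers that comfortably, so I will use it.

I will record a steady baseline at 0.05% strain and 1 Hz, apply 100% for 10 minutes, and return to 0.05% for 50 minutes. Three cycles will do, with longer rests throughout if G′ is still climbing. For each cycle, recovery is 100 × recovered G′ / original G′. After checking that the sample edge is intact, I will send the group those percentages with the strain and timings.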